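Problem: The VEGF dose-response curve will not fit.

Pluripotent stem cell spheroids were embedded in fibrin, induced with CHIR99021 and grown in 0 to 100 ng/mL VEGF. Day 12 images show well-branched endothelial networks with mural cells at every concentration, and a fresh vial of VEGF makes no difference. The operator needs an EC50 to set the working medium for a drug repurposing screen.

Any EC50 forced from this curve would be arbitrary, and concluding that VEGF can be dropped would also cost you hits. These cultures probably supply their own growth factors. Added VEGF and FGF2 mainly shift early growth from assembly within spheroids toward outward sprouting, with little change in the final amount. A drug can eliminate vessels under one condition and leave them standing under the other.

Remedy: Stop titrating and screen in two media.

1. Make basal medium from Advanced DMEM/F12, GlutaMAX, 60 µg/mL ascorbic acid and 5 µg/mL aprotinin.
2. Embed about 10–30 small spheroids per 25 µL gel. Give 6 µM CHIR99021 on days 0–2, then withdraw it so that endothelium can differentiate.
3. On days 2–12, give every drug both in basal medium and in basal medium plus 50 ng/mL VEGF and 20 ng/mL FGF2. Feed every three days. Keep both arms on one plate, each with vehicle wells.
4. Pilot continued CHIR99021, which should inhibit both arms, and 20 µM DAPT. With DAPT, expect rounded cells without vessels in the supplemented arm, and thinner, shorter vessels of roughly normal total area in the basal arm.
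5. Image sprouts around day 6 and networks on days 12–14.
6. Record area, branch count and mean branch length. Estimate diameter as area/(count × mean length). Note sheets, rounded cells and missing endothelium separately.
7. Compare each drug with its own arm's vehicle, using thresholds based on that arm's control variability. Accept hits from either arm.
8. Before calling a hit medium-dependent, test the compound-by-medium interaction across independent differentiations.

This approach rests on a handful of compounds in one line and is unvalidated in 96-well plates. Before scaling up, verify that both media support networks and that supplements boost early sprouting. If basal networks fail, use the least supplementation that sustains them.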